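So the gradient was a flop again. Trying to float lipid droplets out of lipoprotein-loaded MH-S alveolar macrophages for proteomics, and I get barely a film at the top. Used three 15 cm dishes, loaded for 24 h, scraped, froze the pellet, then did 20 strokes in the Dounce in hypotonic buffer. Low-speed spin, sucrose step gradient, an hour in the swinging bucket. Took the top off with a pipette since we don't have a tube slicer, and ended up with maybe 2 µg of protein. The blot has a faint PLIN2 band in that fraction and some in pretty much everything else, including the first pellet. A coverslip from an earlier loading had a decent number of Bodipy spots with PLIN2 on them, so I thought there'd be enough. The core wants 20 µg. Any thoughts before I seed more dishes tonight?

My best bet is too little material, compounded by incomplete lysis. Droplets carry very little protein, so a film from three dishes isn't surprising. I'd seed 12 to 15 tonight, plus a coverslip to confirm this loading before harvest. Acetylated LDL at about 50 µg/mL loads much better than native. Adding 100 to 200 µM oleate-BSA overnight helps too, if your question tolerates a changed proteome.

If your particles impair lysosomal processing, as cholesteryl hemisuccinate-enriched LDL can, PLIN2 may ring lipid trapped in endolysosomes, which may float poorly. Evidence is mixed and this may not hold in MH-S, so check by co-staining that coverslip for LAMP-2. Count only PLIN2-positive spots without a LAMP-2 ring in single confocal slices. If most have one, change the loading before harvesting.

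Skip the freeze, which can damage droplets. Swell fresh cells in hypotonic buffer with protease inhibitors for 15 minutes on ice, then use the tight pestle, checking with trypan every ten strokes until about 90% are broken. If they resist, use a 27-gauge needle or nitrogen cavitation.

PLIN2 in the first pellet suggests unbroken cells or trapped droplets. A quick Bodipy stain of that pellet will tell you which, so homogenize further or wash it accordingly. Droplets also rise during the low-speed spin, so carry that top layer forward.

Pool into one or two gradients and stop without the brake. Collect the top generously, refloat in a microfuge at 20,000 g for 10 minutes, and remove the liquid underneath with a gel-loading tip. Acetone-precipitate and dissolve in SDS before BCA, since lipid interferes.

Ask the core about low-input SP3 too, as a few micrograms is often enough.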